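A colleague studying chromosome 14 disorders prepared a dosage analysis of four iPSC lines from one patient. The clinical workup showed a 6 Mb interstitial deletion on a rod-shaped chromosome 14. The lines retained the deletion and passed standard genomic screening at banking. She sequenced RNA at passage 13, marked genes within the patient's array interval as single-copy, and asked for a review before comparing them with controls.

The question for review is whether the patient's breakpoints still describe the cultured cells. They may not when iPSCs carry a ring chromosome. Exchange between circular sister chromatids can create interlocked or dicentric structures, leading to losses and gains that banding misses. Each such line needs its copy number measured in DNA harvested alongside the RNA.

This patient's deletion lies within a rod-shaped chromosome. There is no circle to interlock, and an ordinary interstitial deletion is normally inherited with the same boundaries at each division. The screening at banking addresses the usual concerns about cultured stem cells, so her use of the clinical coordinates is sound. Additional arrays at passage 13 are not a condition for proceeding.

She should keep the single-copy labels for genes wholly inside the interval and treat flanking genes as two-copy. Any gene interrupted by a breakpoint belongs in its own category, and the coordinates should match the genome build used for alignment. The comparison with controls can go ahead as planned.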